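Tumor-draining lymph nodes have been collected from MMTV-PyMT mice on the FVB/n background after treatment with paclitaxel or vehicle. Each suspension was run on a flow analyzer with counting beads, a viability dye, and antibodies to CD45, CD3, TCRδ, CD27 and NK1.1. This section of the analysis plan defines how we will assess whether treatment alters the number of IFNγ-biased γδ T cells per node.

The endpoint will be the bead-normalized count of live CD27⁺ γδ T cells, thresholded against a fluorescence-minus-one control. NK1.1 positivity will not be required. Its link to IFNγ bias in C57BL/6J is inverted in FVB/n, where it preferentially labels CD27⁻, IL-17-biased cells, so it could assign a drug effect to the wrong subset. Support for this pattern is limited, and tumors or treatment might alter it. We will therefore inspect both markers together in each arm and verify the bias by IFNγ and IL-17A staining of freshly stimulated cells.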